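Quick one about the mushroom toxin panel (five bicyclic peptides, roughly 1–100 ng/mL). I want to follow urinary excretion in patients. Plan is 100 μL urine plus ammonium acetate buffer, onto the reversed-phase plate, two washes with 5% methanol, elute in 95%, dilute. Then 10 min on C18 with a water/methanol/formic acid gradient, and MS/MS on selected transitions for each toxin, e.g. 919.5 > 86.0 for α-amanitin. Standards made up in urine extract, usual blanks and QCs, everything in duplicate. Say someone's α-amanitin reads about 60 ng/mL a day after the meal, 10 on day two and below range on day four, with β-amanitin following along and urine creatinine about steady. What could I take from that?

If this curve proved wrong despite clean controls, I would first suspect something in the patient's urine that your blank urine lacks. The 86.0 fragment is common to peptides containing leucine or isoleucine, so it isn't very distinctive. However, an impostor would need the same precursor mass and retention time, would have to fade over the same days, and would need a partner mimicking β-amanitin. That is very unlikely at 60 or 10 ng/mL, and a qualifier ion ratio would settle doubtful peaks near the limit.

The β signal does need to be independent, since β-amanitin is only one mass unit heavier and α's isotope peak can enter its channel. A ten-minute C18 gradient should separate them, which your standard chromatograms will show.

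Standards made in extract also miss extraction losses, unless your QCs are spiked beforehand. These peptides should stay on the plate through 5% methanol, though, and even a 30% loss would bias the concentrations without producing a sixfold fall.

I would take this as good evidence of amatoxin exposure followed by rapidly declining urinary excretion, about sixfold between days one and two. Steady creatinine argues against urine dilution as the explanation. Report day four as below the quantification limit, roughly 1 ng/mL, which also shows why a late sample cannot exclude poisoning. The total amount excreted would need timed urine volumes, and the decline doesn't indicate recovery, because liver injury can worsen as the toxin disappears from urine.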